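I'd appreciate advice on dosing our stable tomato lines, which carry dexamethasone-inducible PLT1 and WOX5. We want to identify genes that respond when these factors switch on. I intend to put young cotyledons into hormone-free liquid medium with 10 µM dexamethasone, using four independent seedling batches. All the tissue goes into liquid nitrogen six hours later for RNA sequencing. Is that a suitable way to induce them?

Yes, dose the medium. That approach becomes a problem when you need tomato plants, because over several weeks it produces crowded structures that stop at the globular stage. An alginate bead loaded with 10 µM dexamethasone and placed on top of the leaf then gives fewer embryos that can mature. Your tissue is frozen at six hours, long before any embryo could form or stall. Even exposure suits you, whereas a bead would dilute the signal with uninduced cells. Go ahead, pairing each batch with a solvent control harvested at the same time.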